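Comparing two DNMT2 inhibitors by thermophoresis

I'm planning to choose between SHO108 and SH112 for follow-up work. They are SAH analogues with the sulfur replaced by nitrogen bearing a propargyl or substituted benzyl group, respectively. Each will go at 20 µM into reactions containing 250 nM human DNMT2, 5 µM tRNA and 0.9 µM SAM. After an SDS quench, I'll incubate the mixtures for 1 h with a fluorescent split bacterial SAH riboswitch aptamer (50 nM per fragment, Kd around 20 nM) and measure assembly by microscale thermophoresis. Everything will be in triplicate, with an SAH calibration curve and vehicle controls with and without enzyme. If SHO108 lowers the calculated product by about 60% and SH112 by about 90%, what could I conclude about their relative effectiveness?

Your inhibitor wells contain something that the standards and vehicle controls lack, namely 20 µM of an SAH analogue. If it assembled the aptamer, it would count as product and hide inhibition. That error need not cancel between compounds, since the smaller propargyl group might be tolerated better than the benzyl.

However, this riboswitch distinguishes SAH from SAM by packing closely around the sulfur, where even a methyl group, with its accompanying charge, costs roughly a thousandfold in affinity. Both inhibitors carry something larger at exactly that position, so I would expect them to be excluded at least as well. The 90% reduction already shows that SH112 contributes little signal. To erase the gap, SHO108 would have to mimic 30% of the uninhibited product. If that product is a few hundred nanomolar, this needs a Kd of very roughly 5–10 µM or tighter. Weak binding could shift the percentage, especially at low turnover, but is unlikely to reverse the order.

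The other consideration is the aptamer's limited range. At 50 nM per fragment, it approaches saturation well below the 0.9 µM SAH that the reaction could make. Your calibration handles the curvature, provided the vehicle reaction lies on the responsive part, with dilution if needed, and the standards contain the same SDS, SAM and tRNA. Saturation would distort the percentages while preserving their order.

You could reasonably conclude that SH112 is the more effective inhibitor under these conditions and take it forward. It leaves about 10% of the product against 40% for SHO108, although that is not a measured fourfold difference in potency. Dose-response curves at low SAM conversion would provide that comparison. When you run them, include each compound without enzyme, with and without an SAH spike, to confirm that the percentages need no correction.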